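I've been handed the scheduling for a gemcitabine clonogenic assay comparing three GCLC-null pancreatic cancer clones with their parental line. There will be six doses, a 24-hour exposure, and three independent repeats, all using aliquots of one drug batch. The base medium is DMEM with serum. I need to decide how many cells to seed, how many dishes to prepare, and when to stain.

Drug variation between repeats shouldn't trouble me, with everything coming from one batch.

Every number in my schedule, though, depends on untreated mutants forming colonies while lacking a metabolite with many uses. If I support them by guessing which use matters, or trust a short pilot, the baseline may collapse later. Extra replicates can't repair a denominator near zero.

The natural guess for cells without glutathione is ferroptosis. However, these knockouts can die mostly by apoptosis, so vitamin E could leave even my control dishes empty, or leave the cells so frail that I overstate their drug sensitivity. I can't rely on glutathione ethyl ester to top them up. Plain glutathione alone is deceptive too, since it can give four good days and then almost no colonies.

So the medium comes first. I'll use fresh 3 mM reduced glutathione, which is 0.92 mg per mL, plus 100 µM β-mercaptoethanol. The parental cells get the same, so that medium isn't confounded with genotype.

Because other labs' findings are mixed, I'll book a 17-day drug-free pilot. Each clone goes into 60 mm dishes at 1,000 and 3,000 cells, with the combination, glutathione alone or 10 µM vitamin E, and I'll count at days 10 and 17. Even supported knockouts should clone worse than their parent, so I'll set seeding numbers, dish totals and staining day from each clone's own plating efficiency in the medium that works.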